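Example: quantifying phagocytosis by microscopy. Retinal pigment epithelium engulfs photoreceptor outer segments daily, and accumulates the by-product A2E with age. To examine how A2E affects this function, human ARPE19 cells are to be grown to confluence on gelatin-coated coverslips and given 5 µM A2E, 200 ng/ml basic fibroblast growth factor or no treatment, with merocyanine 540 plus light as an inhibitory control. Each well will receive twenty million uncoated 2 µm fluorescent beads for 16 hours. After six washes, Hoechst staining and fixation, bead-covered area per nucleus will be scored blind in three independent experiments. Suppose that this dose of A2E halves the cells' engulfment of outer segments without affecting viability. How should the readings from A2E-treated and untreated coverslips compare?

Let's ask what a cell sees when a bead lands. Outer segments display phosphatidylserine, which bridging proteins link to αvβ5 integrin and MerTK. Bare beads lack that signal and enter largely through nonspecific adhesion and whatever proteins they adsorb. A2E would need to impair shared machinery, such as actin remodelling, to halve both, and our premise doesn't establish that.

Next, we consider the load. Twenty million beads have a combined cross-section of about 60 mm², roughly a third of a 24-well floor. Over 16 hours, uptake can approach a plateau, hiding a slower rate. Beads also stick to cell surfaces and exposed gelatin, and six washes won't reliably remove them. Our area score counts these as engulfed. If half the control signal is external, even a true halving reads as 75%. A lower merocyanine reading wouldn't validate the cargo, since photodamage impairs cells broadly.

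A2E itself fluoresces, but bright, uniform beads should be easy to threshold above it.

So we shouldn't expect a halving. Treated coverslips will most likely read close to untreated ones, or only modestly lower, despite the real defect. We should feed labelled outer segments for a few hours, distinguish external from internal particles by quenching or staining before permeabilisation, and include an A2E-only fluorescence control.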